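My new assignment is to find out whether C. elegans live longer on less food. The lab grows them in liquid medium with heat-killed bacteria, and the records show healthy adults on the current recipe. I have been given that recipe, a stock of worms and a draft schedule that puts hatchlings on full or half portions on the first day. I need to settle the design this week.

I can't assume that half portions will just slow growth. With heat-killed food, that cut can strand larvae in dauer, although live food might tolerate about thirtyfold dilution. Healthy adults on our recipe don't prove there is anything to spare.

I'll change the schedule so that everyone gets full portions until young adulthood, when I'll wash and split them. Little evidence pins down the threshold, so ours could be more forgiving. If we need an earlier start, I'll first watch hatchlings on half portions of our batch for a week and require nearly all to mature.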